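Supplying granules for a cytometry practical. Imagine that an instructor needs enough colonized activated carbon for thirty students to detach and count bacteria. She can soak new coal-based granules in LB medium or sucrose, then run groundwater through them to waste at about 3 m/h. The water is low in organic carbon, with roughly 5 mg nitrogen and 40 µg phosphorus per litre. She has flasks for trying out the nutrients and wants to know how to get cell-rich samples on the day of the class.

The students' cell yield depends on both the preload and the harvest date. Trying the nutrients in flasks would favour LB, since sucrose cultures run short of minerals there. Under once-through flow with such water, however, sucrose produces roughly five times as much biofilm, so preloads should be judged in running columns. The peak comes near day eight and then fades. The instructor should shake the carbon for 24 hours in sterile sucrose (5.9 g/L, 4 mL per gram), rinse for 24 hours, start the columns eight days before class, and hand out top-layer granules.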